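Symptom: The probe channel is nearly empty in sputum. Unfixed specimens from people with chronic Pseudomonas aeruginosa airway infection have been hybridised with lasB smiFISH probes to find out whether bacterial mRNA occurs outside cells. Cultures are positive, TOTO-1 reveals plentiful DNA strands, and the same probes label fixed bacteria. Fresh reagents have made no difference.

Partly digest the specimen with DNase I before adding probes. Extracellular DNA covers the RNA bound to it, so intact strands can appear negative.

Give separate portions 0, 0.02, 0.05 and 0.1 mg/mL RNase-free enzyme for 30 minutes at 37°C. The buffer is 100 mM Tris, pH 7.5, with 25 mM MgCl2 and supplementary CaCl2. Avoid going much higher, since around 0.4 mg/mL can dissolve sputum and remove the signal altogether.

Rinse in nuclease-free water, then allow 15 minutes at 22°C in fresh 40% formamide with 1× SSC. Hybridise overnight at 37°C in darkness, wash gently and counterstain.

Use the weakest treatment that clearly labels unbroken strands, typically 0.05–0.1 mg/mL. Judge native structure from the untreated portion. Scrambled-probe and FLAP-only controls need the chosen dose too, because they would be dark without it regardless of specificity.

Evidence in sputum is thin and limited to lasB, so repeat the titration on your own material and with each enzyme lot. Compare specimens only after identical digestion.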